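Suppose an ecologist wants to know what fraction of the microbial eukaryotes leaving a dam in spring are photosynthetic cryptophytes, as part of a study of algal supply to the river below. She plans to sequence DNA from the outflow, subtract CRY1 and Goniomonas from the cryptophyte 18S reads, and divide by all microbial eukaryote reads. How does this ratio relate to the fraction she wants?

Cells yield 18S whether or not they have plastids. Her ratio is therefore (P + H)/T, where P represents reads from plastid-bearing cryptophytes, H retained reads from plastid-free cells, and T the total. Calling it photosynthetic assumes H is negligible. Yet plastid-free cells outside CRY1 that bind cryptophyte probes can abound in spring, and my own suspicion is that some enter H.

Counting only plastid-bearing cryptophytes in Lugol-preserved aliquots avoids that assumption. She should calculate their share over equivalent taxa and sizes, and report that fraction unless the reads track it through the bloom.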